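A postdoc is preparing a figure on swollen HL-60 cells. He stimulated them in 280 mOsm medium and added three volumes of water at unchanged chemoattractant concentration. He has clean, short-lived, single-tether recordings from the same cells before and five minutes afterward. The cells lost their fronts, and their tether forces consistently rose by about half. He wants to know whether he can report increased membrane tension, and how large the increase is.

Most people would convert the forces to tensions and report the rise, and here that is correct. Trouble arises when tension is inferred from a moderate dilution that cells can buffer, as stimulated HL-60 cells can at 140 mOsm. His cells reached 70 mOsm and their forces rose, so he can proceed.

The conversion follows from the energy of a membrane tube. For radius r, bending rigidity B and apparent tension T, the energy per unit length equals the holding force:

F = πB/r + 2πrT.

Bending favors a wide tube, whereas tension favors a narrow one. The minimum lies at r = √(B/(2T)). Substitution gives F = 2π√(2BT), and therefore T = F²/(8π²B).

If B stays constant, a 1.5-fold force means a 2.25-fold apparent tension. He should convert each reading using B ≈ 2.7 × 10⁻¹⁹ J, subtract each cell's baseline, and report the paired changes. Responses to dilution are not consistent across laboratories, so anyone borrowing his dose should check it as he did.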